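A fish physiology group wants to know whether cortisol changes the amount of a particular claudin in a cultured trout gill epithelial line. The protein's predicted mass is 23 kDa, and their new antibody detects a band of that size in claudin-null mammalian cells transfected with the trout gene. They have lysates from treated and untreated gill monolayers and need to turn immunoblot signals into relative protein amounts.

An SDS gel separates whatever particles survive sample preparation, and for claudins these can include assemblies. The procedure follows from this.

A particle containing n subunits of mass m has an apparent mass M of roughly n × m. Here, monomers would run near 23 kDa, dimers near 46 and tetramers near 92.

Assembly can differ between cell types. The transfected control therefore supplies m but leaves n unknown in gill cells. Reading only at 23 kDa assumes n = 1, which holds for many claudins but could miss this one entirely. With no precedent, probe an uncut membrane spanning about 15 to 250 kDa.

Whatever n is, removing the subunit depletes particles containing it. Hence, run two independent knockdowns beside a non-silencing control in equally mature gill monolayers. Accept bands that weaken with both, and check that junctional staining weakens too. Compare those bands, normalized for loading, between cortisol and control.

Finally, M/m estimates n only loosely, because partners and anomalous migration also affect M. Report the observed mass with the preparation conditions.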